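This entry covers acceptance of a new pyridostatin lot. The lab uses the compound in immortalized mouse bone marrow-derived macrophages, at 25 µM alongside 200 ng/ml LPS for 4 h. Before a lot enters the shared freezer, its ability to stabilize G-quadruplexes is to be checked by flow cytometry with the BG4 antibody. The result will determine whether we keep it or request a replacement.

The usual check would reproduce our working conditions, but that could fail a good lot. In one mouse macrophage line, and possibly others, LPS given with or before pyridostatin prevents the BG4 increase, although simultaneous treatment still suppresses cytokines.

1. Treat unstimulated cells for 4 h with matched vehicle, 25 µM new lot or 25 µM trusted lot. Leaving out LPS lets an active lot show its effect.
2. Run the same treatments with LPS and check viability, to learn how our cells respond under working conditions.
3. Stain in three independent experiments, so that acceptance does not depend on one preparation.
4. Compare each lot alone with vehicle. If neither raises BG4, troubleshoot dosing and staining. If only the trusted lot does, remake the new stock and retest before requesting a replacement.
5. Record the LPS results even when flat, since activity in resting cells cannot certify stabilization during stimulation or explain cytokine suppression.
6. Accept the lot if, without LPS, it reproducibly raises BG4 about as much as the trusted one.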